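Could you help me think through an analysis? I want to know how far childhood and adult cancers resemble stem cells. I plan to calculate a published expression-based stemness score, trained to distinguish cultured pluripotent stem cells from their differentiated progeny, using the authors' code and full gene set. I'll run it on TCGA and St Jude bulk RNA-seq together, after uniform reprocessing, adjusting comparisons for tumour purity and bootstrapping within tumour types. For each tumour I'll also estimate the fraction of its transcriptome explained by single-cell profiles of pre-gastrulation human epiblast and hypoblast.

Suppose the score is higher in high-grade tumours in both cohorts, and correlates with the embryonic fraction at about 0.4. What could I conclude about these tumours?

Let's imagine we announce that high-grade tumours are more stem-like and turn out to be wrong, although the purity adjustment, bootstraps and second cohort all looked fine. Working backwards, we reach the training contrast. Cultured pluripotent cells divide very rapidly, and their differentiated progeny generally slow down. The score therefore learns replication, mitosis and biosynthetic growth along with pluripotency.

Now we carry it into tumours. Most express little of the core pluripotency network, while their growth programmes vary widely across hundreds or thousands of genes. Grade also tracks proliferation, and some grading systems explicitly count mitoses. A modest contribution from growth genes could thus produce the entire grade trend, and that is quite likely here. Purity adjustment cannot remove a property of the cancer cells themselves, and both cohorts would share it.

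Does the embryonic fraction rescue us? Epiblast and hypoblast also proliferate, and with no other references offered, they can absorb generic growth expression. If each measure correlated with proliferation at roughly 0.63, that alone would give a correlation of 0.4 between them. Those values are plausible, so the agreement is weak independent evidence. Pooling tumour types could add further correlation through tissue differences.

We could conclude that high-grade tumours score higher on this signature, most likely in large part because they proliferate more and express fewer mature tissue genes. We could not yet conclude that they have a stem-like or embryonic identity. To separate these readings, we should test both associations within tumour types after adjusting for proliferation, since deleting annotated cell-cycle genes alone leaves many growth-linked genes behind. We should also score dividing non-stem cells, such as activated lymphocytes, and add foetal and adult lineages to the reference. A surviving association, backed by specific pluripotency genes such as POU5F1, NANOG and DPPA4, would support the stronger claim.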